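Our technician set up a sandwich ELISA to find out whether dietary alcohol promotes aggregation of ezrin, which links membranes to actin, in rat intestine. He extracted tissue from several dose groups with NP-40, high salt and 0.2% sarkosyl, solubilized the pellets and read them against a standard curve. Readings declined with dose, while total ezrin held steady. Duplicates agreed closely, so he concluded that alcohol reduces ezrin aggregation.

The ELISA may be precise, but it counts whatever ezrin the washes leave. Actin survives this extraction, probably carrying functional ezrin, and losing that pool could conceal growing aggregates. So far he has shown only a possible loss of cytoskeleton-bound protein.

The essential fix is a harsher preparation whose pilot pellets show no actin on a blot yet retain a known aggregate. Working cold, he can start with two rounds each of 0.5% Triton and of 1.6 M sucrose with Triton. Next come 16 hours in 1 M NaCl with DNase I, magnesium and calcium, a DNase-free wash, and two 0.5% sarkosyl washes. He should adjust these until both checks pass.

He can then dissolve the pellets in 8 M urea with 1% SDS and confirm that the ELISA tolerates the diluted buffer. The dose comparison should rest on this fraction, although it will miss some aggregates. Because the masking effect has been seen for only one protein, he should measure totals and mild pellets alongside it to see whether the trends actually diverge.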